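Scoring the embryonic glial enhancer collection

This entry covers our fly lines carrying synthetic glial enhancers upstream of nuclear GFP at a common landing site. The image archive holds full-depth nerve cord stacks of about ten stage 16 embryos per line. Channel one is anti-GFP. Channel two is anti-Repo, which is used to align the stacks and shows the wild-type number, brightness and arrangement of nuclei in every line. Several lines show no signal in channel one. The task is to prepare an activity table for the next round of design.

A blank reporter channel is ambiguous when nothing else shows the target cells, since a line may have lost them or changed their fate. Here, Repo identifies glia independently of the construct, and its pattern is normal in the same embryos. Score the existing images in the ordinary way. No further staining is needed.

1. Confirm the stage and imaging settings for each stack. Enhancer activity can change during development, and intensities are comparable only when they were acquired alike.

2. Open a GFP-positive line from the same staining batch. Its signal shows that the GFP antibody and detection worked that day.

3. Outline the Repo-positive nuclei through the whole depth of the nerve cord. Drawing outlines from channel two ensures that bright and dark lines are sampled in the same way.

4. Measure GFP within those outlines and in nearby background, applying one detection threshold throughout the batch. Note any GFP in other cells separately, because it does not count as activity in the intended target.

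5. Mark a line active if GFP is reproducibly above threshold in Repo-positive nuclei. Mark it inactive at this stage if those nuclei remain at background. The glia are visibly there, so no line needs to be held back over possible cell loss.

6. Describe each negative with the sentence, "No GFP was detected in Repo-positive nerve cord glia at stage 16," and add the number of embryos. This tells readers that the cells were seen, and it makes no claim about larvae or adults.

7. Divide the number of active lines by the number of all lines tested, and send that success rate with the table. Include the inactive designs, since they are sound negatives for this stage and can inform the next round.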